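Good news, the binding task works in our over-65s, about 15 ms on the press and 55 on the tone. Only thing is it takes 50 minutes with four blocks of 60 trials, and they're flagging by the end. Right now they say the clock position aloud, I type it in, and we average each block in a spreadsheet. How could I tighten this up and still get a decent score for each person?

I'd cut to 40 trials per condition and speed up each trial, which should get you to about 30 minutes.

1. Check the cost in your existing data by rescoring the first 40 trials of each block. With a trial SD of 70 ms, the standard error of a binding score rises only from 13 to 16 ms.
2. Trim the dead time. You currently average 12.5 seconds per trial, and 9 or 10 is realistic. Try a rotary knob with a confirm button and automatic advance, but keep spoken reports, typed straight into the task, if piloting shows they're quicker.
3. Run eight blocks of 20, with the four conditions in one order and then reversed, so fatigue affects them evenly. Give brief rests and a reminder of what to judge.
4. Replace the spreadsheet with a script that wraps errors around the dial, flags those beyond three robust SDs, and reports each person's shifts with standard errors. One mistyped number can otherwise shift a mean by as much as your press effect. Drop clear typos, but keep reports near the other event.
5. Check for reports of the wrong event. At a 250 ms delay, slips on 6% of trials would mimic your whole press shift, though only part of the tone shift. Averages can't reveal this, so compare a wrong-event mixture with no-binding and causal-inference models of each person's trials, and flag anyone the mixture fits best.

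The 55 ms tone shift should be detectable in most individuals, but the 15 ms press shift is best treated as a group result, even with 60 trials. If ranking people matters most, run the two tone conditions at 60 trials each, about 25 minutes at your present pace, add a short press baseline for step 5, and check split-half reliability.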